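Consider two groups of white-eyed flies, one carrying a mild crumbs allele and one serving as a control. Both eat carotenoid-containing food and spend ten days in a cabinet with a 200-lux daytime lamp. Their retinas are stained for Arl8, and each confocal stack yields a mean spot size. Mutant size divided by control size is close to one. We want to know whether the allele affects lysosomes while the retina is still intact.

Reading that ratio as "no defect" ignores how the difference arises. Light drives rhodopsin turnover, which probably supplies the load that enlarges mutant compartments. Little light should therefore push the ratio toward one, although the threshold is unknown. Unbroken bright light also closes the gap, because controls form clusters. It follows that we should alternate 12 hours at 2,100–2,500 lux with 12 dark hours for five to ten days, which this retina tolerates. Verify Arl8 rows in controls and undamaged mutant rhabdomeres. Tolerance varies with genotype, so pilot brightness and duration for any other mutant.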